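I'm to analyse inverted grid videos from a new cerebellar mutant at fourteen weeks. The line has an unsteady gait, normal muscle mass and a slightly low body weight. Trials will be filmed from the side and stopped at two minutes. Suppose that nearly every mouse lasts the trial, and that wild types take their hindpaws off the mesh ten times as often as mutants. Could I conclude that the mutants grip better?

That conclusion would turn a count of what animals do into a measure of what they can't do. But an event that costs the performer nothing needn't be a failure. Those with a wide safety margin can probably give some of it away, while those near their limit keep every support.

In this scenario the wild types free their hindpaws and still don't fall. The mutants have the muscle to stay attached and good reason to avoid moving. I would risk presenting a coordination deficit as superior grip. Nor would matching latencies show normal function, because the cutoff hides any difference beyond two minutes.

So I couldn't conclude that. Hindlimb release with the forepaws holding can be a sign of better motor function, although the evidence is narrow and doesn't show that it is voluntary. I'll have it counted blind, outside any error total, and report how many mice reach the cutoff. I'll also score immobility. Ataxic pauses average under 3 s, so I'll try a 1 s threshold on coded pilot clips. Finally, I'll correlate each measure with beam performance within each genotype. If releases accompany fewer missteps and pauses accompany more, I can argue for impairment in the mutants, though the grid alone won't exclude fatigue or reduced exploration.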